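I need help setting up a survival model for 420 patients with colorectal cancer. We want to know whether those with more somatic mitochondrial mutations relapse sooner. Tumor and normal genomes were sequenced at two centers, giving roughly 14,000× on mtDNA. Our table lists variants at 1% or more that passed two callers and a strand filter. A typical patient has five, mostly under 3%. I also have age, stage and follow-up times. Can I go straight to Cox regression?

Settle the mutation count first, because it will matter more than the choice of model. Five calls per patient, mostly faint, could be a severalfold overcount. Your filters leave room for this: callers share mistakes on the same reads, artifacts can occupy both strands, and an error can clear 1% in the tumor alone. Extra depth does not help. False calls could dilute a real association, or create one if the centers differ in both errors and outcomes.

1. Assemble a trusted set. Require both callers, more than 5% heteroplasmy in the tumor, less than 1% in the normal, and at least two mutant reads on each strand. Remove positions 513–525 and 3105–3109.

2. Chart its spectrum by strand and trinucleotide. You should see mainly C>T on the heavy strand and T>C on the light strand. Give the control region its own chart, because the bias flips there.

3. Draw the same charts for calls at 1–2%, 2–3% and 3–5%, for each center. Watch for loss of strand bias and a rise in transversions, above all T>G. Finding little oxidative C>A does not clear a bin.

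4. Let p be the T>G proportion in a bin and r the proportion in the trusted set. At least about (p − r)/(1 − r) of the bin is artifact, assuming true mutations look alike at all levels. This is a minimum, so simply deleting T>G calls may leave errors behind.

5. Recount each patient above 5%, going lower only if all the added bins resemble the trusted set. That default has a narrow evidence base, so let your charts decide. Compare the burden and recurrent sites with independent colorectal data.

6. Freeze the threshold before looking at relapse, then fit the Cox model with count, age, stage and center.

State that the hazard ratio concerns mutations above your threshold. Abnormal lower bins remain unresolved, and studying their prognostic value would require validating a subset in independent, error-corrected libraries.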